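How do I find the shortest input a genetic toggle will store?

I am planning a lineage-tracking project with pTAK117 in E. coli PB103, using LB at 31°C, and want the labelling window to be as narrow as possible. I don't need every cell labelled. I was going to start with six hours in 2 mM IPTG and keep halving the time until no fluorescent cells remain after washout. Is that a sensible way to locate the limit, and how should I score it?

Halving the time will only locate the limit for 2 mM, and you can get a window less than half as long by raising the dose. People use 2 mM because it works under sustained induction, yet it won't store a 30-minute input and sometimes won't store 60 minutes. Give 10 mM for 30 minutes and roughly a third to a half of the cells should stay on. More inducer may inactivate the repressor faster and more fully, though that is only a possible explanation.

To locate the limit, do the following.

1. Pair each of 2, 5, 10 and 20 mM with pulses of 15, 30 and 60 minutes. Don't give up if 5 mM does nothing, and don't count on 20 mM labelling everything, since the response can flatten by 10 mM with plenty of cells off.

2. Set up three controls: cells that never see IPTG, cells that stay in it, and a version of the circuit without the feedback repressor, pulsed like your samples.

3. When each pulse ends, wash twice and grow the cells in plain LB for three hours. The version without feedback should then be off. If it isn't, more washing or longer regrowth is the first thing to try.

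4. Classify at least 500 individual cells per condition as on or off. Let the never-induced cells define the cutoff, because a successfully pulsed cell may be only a quarter to a third as bright as one left in IPTG.

5. Check how long the label lasts under your tracking conditions. Normally dividing cells can lose their fluorescence after a day, while subculturing every three hours can stretch it to as much as two.

Whenever you quote a minimum, attach the concentration, the fraction labelled and the hours since washout. Since partial labelling suits you, take 10 mM for 30 minutes as your working window and use the grid to refine it.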